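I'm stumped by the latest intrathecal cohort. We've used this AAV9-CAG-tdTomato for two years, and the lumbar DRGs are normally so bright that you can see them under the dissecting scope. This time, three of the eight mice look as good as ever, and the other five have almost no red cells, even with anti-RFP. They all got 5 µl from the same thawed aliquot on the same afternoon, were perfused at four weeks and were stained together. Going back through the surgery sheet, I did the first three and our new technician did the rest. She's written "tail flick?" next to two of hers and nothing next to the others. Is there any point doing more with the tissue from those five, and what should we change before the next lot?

Almost certainly those five injections missed the intrathecal space. The three bright mice clear the virus and the staining, and the failures track the operator and the doubtful or absent tail flicks. Epidural or intramuscular delivery is very common while learning. Since hers came last, the aliquot could have deteriorated, but AAV9 is stable for an afternoon on ice. Do ask whether she changed or reloaded the syringe, because air or a leak could give the same result.

I wouldn't do more with those DRGs, as anti-RFP has already answered the question. Record them as failed deliveries and exclude them. If you kept the carcasses, red muscle around the puncture site would support a miss. Liver won't help much, since AAV9 reaches it either way.

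Before the next lot, have her practise with 5 µl of 1% Fast Green in terminally anaesthetised mice and dissect straight away. A hit spreads along the cord and roots beneath the dura, while a miss stains muscle or epidural fat. If your protocol allows, move on to 5 µl of 2% lidocaine, which gives hindlimb weakness within about a minute in an awake mouse. I'd want nine hits out of ten before she uses virus.

Watch her first few attempts. She should grip the iliac crests, flex the spine over a 15 ml tube and enter the L5/L6 gap in the midline with a 30 gauge needle, lowering the angle once it slips in. Inject over 10 to 20 seconds and wait about 30 before withdrawing. Keep the isoflurane light, as deep anaesthesia can blunt the flick.

Make a clear flick the condition for injecting, recorded as yes or no for every mouse. Without one, she should reposition, then hand over after two or three tries. Split each experimental group between you and alternate the order, or inject them yourself if the cohort can't wait. Her question marks were useful, so tell her so.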